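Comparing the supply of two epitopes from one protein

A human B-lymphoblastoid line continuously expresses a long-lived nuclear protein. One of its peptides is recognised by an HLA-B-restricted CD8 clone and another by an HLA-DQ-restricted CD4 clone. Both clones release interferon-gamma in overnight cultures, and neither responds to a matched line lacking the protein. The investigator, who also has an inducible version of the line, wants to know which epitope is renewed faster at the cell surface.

Recognition of both MHC classes can fall to background after prolonged cold acid treatment, in cells that survive to present again. Both recoveries can therefore be timed from one starting point. The inducible line would exaggerate any class II delay, since that pathway may need days of protein accumulation.

Rinse the cells in PBS and hold them for 20 minutes on ice in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4). Do not shorten this to the customary class I wash. Add excess complete medium, wash several times and reculture.

Collect treated and untreated cells at once, during the first day and on subsequent days. Arrest presentation with 1% paraformaldehyde followed by 0.2 M glycine, 10 minutes each, and wash. Culture 100,000 targets with 2,000 T cells for 18 hours, confirming by peptide titration that responses are unsaturated.

For each clone, plot (treated − background)/(untreated − background), using the antigen-negative line as background. Experience with DQ is particularly slight, so verify near-zero initial recognition, survival and presentation of added peptide.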